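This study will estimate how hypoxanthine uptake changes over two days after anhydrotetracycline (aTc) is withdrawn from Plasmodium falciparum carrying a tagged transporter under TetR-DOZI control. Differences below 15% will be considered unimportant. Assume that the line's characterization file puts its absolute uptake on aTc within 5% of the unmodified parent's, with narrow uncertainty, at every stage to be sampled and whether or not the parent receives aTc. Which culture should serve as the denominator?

A tagged, regulated line can be impaired even on aTc, and a within-line ratio misleads when both arms share such a defect. Here, uptake on aTc matches the parent's well inside the 15% margin, so that baseline is sound. At each time point, we will divide uptake without aTc by uptake in the stage-matched culture kept on aTc. We will report the mean ratio and its confidence interval from at least three independent trials. The culture maintained on aTc will serve as the reference throughout.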